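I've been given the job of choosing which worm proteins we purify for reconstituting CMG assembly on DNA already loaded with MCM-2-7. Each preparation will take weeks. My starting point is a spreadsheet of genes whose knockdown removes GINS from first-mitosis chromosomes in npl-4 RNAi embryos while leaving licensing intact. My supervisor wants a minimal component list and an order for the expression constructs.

First I must rescore every hit just after meiosis II, without npl-4 RNAi, filming GINS and histone in the female pronucleus. The spreadsheet may mix assembly factors with activators, since losing either can erase mitotic CMG. Both defects prolong meiotic condensation, but GINS separates them. Where it is normally nuclear yet missing from the compact chromosomes, the protein joins my assembly list. Where it stays on them along with CDC-45, I'll reserve the protein for a later unwinding reaction. Otherwise I could spend months purifying things that assembly doesn't need.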